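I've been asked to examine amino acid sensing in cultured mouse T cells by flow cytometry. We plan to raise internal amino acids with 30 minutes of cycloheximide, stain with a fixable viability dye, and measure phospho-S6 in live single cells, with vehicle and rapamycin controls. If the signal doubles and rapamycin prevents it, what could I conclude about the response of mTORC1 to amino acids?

Dying cells are the obvious worry, but the viability gate excludes those that would stain spuriously. What bothers me more is using a general shutdown to change one variable. Whatever else changes upstream will be folded into my number. Enzymologists meet this when valinomycin, added to relieve an opposing membrane voltage, also inhibits their enzyme and masks the expected acceleration.

My extra effect could enlarge the signal instead, since an unstable inhibitor of mTORC1 would dwindle once synthesis stopped. I might mistake a released brake for nutrient sensing, and rapamycin would suppress either.

Cycloheximide does deplete the GATOR1 subunit NPRL2 in human cells, where its half-life is about 15 minutes when tagged and overexpressed. I don't know whether that happens in T cells or drives the signal, so a doubling would show only a response to blocked translation. I'll try 50 minutes without amino acids followed by direct add-back, sampling from 10 minutes onward. If we must retain the drug, I'll blot matching samples for NPRL2 across the half hour, since its stable partner NPRL3 cannot stand in.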